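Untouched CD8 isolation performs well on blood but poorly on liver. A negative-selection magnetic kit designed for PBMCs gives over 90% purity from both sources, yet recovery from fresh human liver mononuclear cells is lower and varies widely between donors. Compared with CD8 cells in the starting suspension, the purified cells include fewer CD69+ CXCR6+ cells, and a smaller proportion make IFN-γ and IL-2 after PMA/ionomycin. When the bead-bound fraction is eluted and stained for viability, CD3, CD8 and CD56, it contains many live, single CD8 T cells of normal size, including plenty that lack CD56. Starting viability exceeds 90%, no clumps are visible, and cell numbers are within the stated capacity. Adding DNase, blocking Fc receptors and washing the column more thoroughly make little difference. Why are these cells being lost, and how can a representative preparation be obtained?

The depletion cocktail is most likely removing genuine liver CD8 T cells. Kits designed for blood target markers that resident and innate-like CD8 cells can also carry, so purity stays high while cytokine-competent subsets disappear in donor-dependent numbers.

Anti-CD56 is the obvious contributor, particularly for MAIT cells, but the CD56-negative losses best fit anti-CD14 or anti-CD36, if present. Some liver CD8 cells carry both markers, apparently acquired from myeloid cells, and tend to be resident cells that produce plenty of IFN-γ and IL-2. Their frequency varies and they may be scarce in some cohorts, so check yours. Depending on the kit, other candidates include CD16 or low-level CD4. Bound kit antibody may also mask CD56, making some cells falsely negative.

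Obtain the cocktail's composition, then stain the fresh, unseparated suspension for those targets alongside CD3, CD8, CD69, CXCR6, CD161 and Vα7.2. Give CD14 its own channel, with Fc block and a fluorescence-minus-one control. Comparing small depletions with and without anti-CD14, anti-CD36 and anti-CD56 should identify the cause.

For a representative preparation, sort live CD3+ CD8+ singlets without CD14, CD36 or CD56 in the dump, letting scatter and CD3 exclude myeloid cells. If the cells must remain untouched, use a custom cocktail, such as CD4, CD19, CD15 and CD235a, accepting lower purity. CD8 positive selection is simpler when bound beads are acceptable, although it includes some NK cells. Validate recovery, phenotype and cytokine production against the starting suspension in several donors.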